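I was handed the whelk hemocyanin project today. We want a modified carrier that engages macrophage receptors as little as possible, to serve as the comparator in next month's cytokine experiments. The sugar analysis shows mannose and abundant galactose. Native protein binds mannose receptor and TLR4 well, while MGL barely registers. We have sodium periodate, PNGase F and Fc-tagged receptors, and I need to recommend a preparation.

Most people would oxidize a batch and label it sugar-free. I can't, because periodate needs vicinal diols, and any 3-substituted galactose or GalNAc will survive. Damaging the outer sugars might even open access to those residues.

So I need a prediction for each receptor. Mannose receptor and TLR4 binding should drop after either treatment. MGL binds weakly despite all that galactose, so I expect it to rise after periodate and stay about level after PNGase F. My supposedly quiet comparator could acquire a receptor. Unmasking is unproven, and this protein may behave differently, so I'll measure it.

I'll compare native, mock-treated, oxidized and digested material, with several periodate concentrations because dose may shift the balance between exposure and destruction.

If denaturing makes the protein aggregate, I'll dissociate it in 130 mM glycine and 2.5 mM EDTA at pH 8.6, heat at 60 °C for 15 minutes, cool, and digest for 24 hours at 37 °C. Calcium must go back before the binding assays. I also need a dissociated sample without enzyme, since losing N-glycans can take oligomers apart. Periodate tends instead to crosslink subunits through Schiff bases.

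Next I'll find out which sugars remain. Oxidized protein may label poorly on amines and fail to enter a resolving gel, so I'll immobilize it and apply labeled lectins of several specificities.

If MGL binding climbs, I won't write it off as stickiness. I'll try other Fc-tagged receptors on that batch, and MGL on an oxidized glycoprotein that it doesn't normally bind. A selective gain argues against general aldehyde capture. Then I'll reduce leftover aldehydes and check that EDTA and competing GalNAc suppress binding to the oxidized hemocyanin itself.

My provisional choice is the digest, described as partially deglycosylated because O-glycans and core α1-3-fucosylated N-glycans remain. Cytokine responses that survive either treatment won't prove glycan independence.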